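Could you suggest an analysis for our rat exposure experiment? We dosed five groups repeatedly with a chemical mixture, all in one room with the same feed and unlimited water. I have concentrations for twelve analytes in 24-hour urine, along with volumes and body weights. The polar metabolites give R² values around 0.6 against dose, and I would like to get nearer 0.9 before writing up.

Your rats shared conditions and each sample spans a whole day, so much of the dilution has probably averaged out already. Converting to amount excreted is therefore unlikely to approach 0.9. Polar metabolites may gain a few hundredths or slip backward, and most of the panel could worsen, because volume carries collection error. Those sizes are not firmly established, so check them this way.

1. Plot volume by dose to see whether conversion would shift the signal itself.
2. For each analyte's detected values, center log concentration and log volume within dose groups. Regress the first on the second. Conversion cuts log-scale scatter only with a slope below −0.5.
3. Fit concentration and concentration × volume against dose in identical animals. Include amount per kilogram if you dosed by weight and weights differ.
4. Bootstrap rats within groups, keeping concentration unless the interval for the R² difference clearly favors amount.
5. Inspect rank correlation and overlap between adjacent doses, especially the highest two, for flattening.

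Your remaining scatter may largely reflect absorption, metabolism and assay recovery, which volume cannot repair.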